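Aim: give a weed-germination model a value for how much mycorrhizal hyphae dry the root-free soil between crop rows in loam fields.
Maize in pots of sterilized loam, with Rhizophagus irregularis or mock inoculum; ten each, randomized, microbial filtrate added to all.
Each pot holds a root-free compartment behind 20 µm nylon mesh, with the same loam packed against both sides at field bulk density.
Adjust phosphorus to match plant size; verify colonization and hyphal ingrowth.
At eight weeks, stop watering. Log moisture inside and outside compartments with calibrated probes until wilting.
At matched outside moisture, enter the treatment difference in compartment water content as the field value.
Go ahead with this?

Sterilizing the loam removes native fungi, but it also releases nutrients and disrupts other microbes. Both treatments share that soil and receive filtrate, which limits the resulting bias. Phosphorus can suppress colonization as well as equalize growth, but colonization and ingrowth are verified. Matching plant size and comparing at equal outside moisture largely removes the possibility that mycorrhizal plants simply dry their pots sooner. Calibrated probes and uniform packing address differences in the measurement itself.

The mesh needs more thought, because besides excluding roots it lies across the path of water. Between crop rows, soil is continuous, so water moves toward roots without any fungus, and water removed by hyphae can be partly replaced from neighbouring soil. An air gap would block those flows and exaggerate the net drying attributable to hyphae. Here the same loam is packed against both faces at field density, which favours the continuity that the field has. Contact at packing does not guarantee continuity during drying, however. If the fabric comes to resist flow, mock compartments will stay artificially wet, and hyphae crossing it will be credited with drying that field soil achieves unaided. The mock traces cannot settle this, since without a mesh-free comparison a lag could equally reflect slow flow through dry loam. Neither can argument.

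Experimental evidence, though limited, shows that mesh can act as a partial air gap in drying loam, perhaps through shrinkage, and that bridging it could account for the whole apparent fungal effect.

The difference should not be entered as a field value without calibrating the mesh first. Prepare fungus-free cores 5 cm tall at field density, four with mesh at mid-height and four without. Saturate them and let them evaporate from above, weighing twice daily, with tensiometers 1.25 cm either side of the middle. A steeper potential drop across mesh at similar flux reveals a barrier. Count only depletion beyond the mesh-free prediction as hyphal drying, and mark values drier than the tensiometers' range as extrapolated.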